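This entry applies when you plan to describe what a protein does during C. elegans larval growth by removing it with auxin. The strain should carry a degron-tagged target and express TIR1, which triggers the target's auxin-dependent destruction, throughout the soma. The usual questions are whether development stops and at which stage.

Before accepting an absent, mild or stage-specific defect, do the following.

1. Plate synchronized larvae separately on the auxins IAA and K-NAA, each at 4 mM. In such strains, NHR-25 depletion stops most larvae on IAA and none on K-NAA. The difference is unexplained, and IAA isn't always stronger.
2. Include plain plates and ethanol plates matching IAA's solvent, so each auxin has a baseline.
3. Put the TIR1-only parent on all four to expose toxicity.
4. Score at least 100 animals per condition over four days. Repeat any disagreement on fresh plates and record both results, because pooling hides it.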